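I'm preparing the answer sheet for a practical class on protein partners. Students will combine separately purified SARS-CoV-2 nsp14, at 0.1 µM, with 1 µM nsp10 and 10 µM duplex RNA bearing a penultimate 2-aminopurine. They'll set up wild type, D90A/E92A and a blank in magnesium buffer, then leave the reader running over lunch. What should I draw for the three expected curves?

Two curves are straightforward, but the third asks you to predict a rate from a mutation. Damage to an active site may reduce turnover without ending it, and an unattended run gives a small remainder time to show. Your blank should stay level and wild type should plateau quickly, leaving the mutant all lunchtime to gain ground. If you draw it flat, students with a real signal could lose marks for sloppy RNA handling.

There is no agreed curve for D90A/E92A. With nsp10 it can lag, as the reporter needs two excisions, and then rise slowly. Other labs get no activity by FRET or gels even with abundant protein, and we don't know what accounts for the difference.

Draw the sheet from a rehearsal with the class stocks, run for the same duration and checked by gel. Both then and in class, include nsp10 alone and each nsp14 alone beside the mixtures, at matching concentrations. Have students suspect RNase when one component rivals the mutant mixture, and favour intrinsic activity when only the pair works, noting that wild-type carryover isn't excluded. Give credit for either "detected" or "not detected", supported by those controls and a detection limit.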